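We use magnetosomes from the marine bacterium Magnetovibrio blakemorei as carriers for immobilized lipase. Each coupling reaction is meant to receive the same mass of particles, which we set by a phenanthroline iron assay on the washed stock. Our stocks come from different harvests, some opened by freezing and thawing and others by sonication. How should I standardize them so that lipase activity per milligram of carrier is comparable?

Best answer: Count the cells before and after disruption for every harvest. Use a membrane-permeant DNA dye with a microscope or flow cytometer, match the dilutions, and divide the final count by the initial one. This surviving fraction, u, largely decides whether iron is a fair measure of your carrier.

Survivors are attracted to the magnet and can persist despite many washes and a 60% sucrose cushion. Their crystals are out of the lipase's reach, and those crystals may represent only 25–45% of the iron they contain. A badly lysed stock can thus seem your richest while supplying too little carrier to each reaction.

With u in hand, proceed as follows.

1. Estimate the ratio of assayed iron to free carrier iron as 1 + ku/[f(1 − u)]. Vary k, the recovery of cells relative to released magnetosomes, between 0 and 1. Vary f, the proportion of cellular iron in magnetite, between 0.25 and 0.45, bearing in mind that your species and medium may differ. Equal recovery implies an excess of about 25–45% at 90% lysis and 9–17% at 96%. Stocks differing by less than their plausible bias cannot be ranked.

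2. Survey each stock across many wide electron microscope fields. Where bacteria remain, break them and purify again before running phenanthroline.

3. Move future harvests to one mechanical procedure. Pulsed probe sonication in the cold favors complete release, while homogenization suits larger volumes and intact chains.

4. Verify the effect in your organism, since the estimates have not been validated as correction factors. Disrupt a sample exhaustively and wash it beside an undisrupted control. A greater fall in iron as the cells vanish supports carryover. Nano-flow counts can help with single, membrane-wrapped magnetosomes, but they treat a chain as one particle and overlook big aggregates.

When your stocks are almost completely lysed and free of bacteria, go ahead and dispense by iron.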